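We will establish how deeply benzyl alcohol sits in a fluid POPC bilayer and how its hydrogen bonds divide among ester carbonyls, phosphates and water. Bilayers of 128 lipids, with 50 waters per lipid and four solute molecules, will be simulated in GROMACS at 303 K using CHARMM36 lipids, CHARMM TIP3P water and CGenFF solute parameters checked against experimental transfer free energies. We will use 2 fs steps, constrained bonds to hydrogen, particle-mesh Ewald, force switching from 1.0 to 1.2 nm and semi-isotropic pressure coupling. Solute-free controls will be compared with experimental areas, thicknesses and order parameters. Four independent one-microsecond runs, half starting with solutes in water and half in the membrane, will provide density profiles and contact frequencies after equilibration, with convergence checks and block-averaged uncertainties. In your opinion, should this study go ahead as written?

We can start by counting what is in the box. Four solutes among 6,400 waters would be roughly 35 mM if all stayed dissolved. The lipid and water volumes are comparable, so a partition coefficient of order ten puts most of them in the membrane, at no more than one per 32 lipids overall. Benzyl alcohol fluidizes bilayers at high loading, but about 3 mol% should perturb this one only slightly. Depleting the water would matter if we were targeting a fixed aqueous concentration, which we are not. Nor can four hydroxyls saturate 256 carbonyls and 128 phosphates.

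Next we compare timescales. Hydrogen bonds exchange over roughly picoseconds to a nanosecond, while insertion and depth relaxation should take nanoseconds to tens of nanoseconds. Against that, we have sixteen solute-microseconds before discarding equilibration. Even a 50 ns correlation time leaves us well over a hundred effectively independent samples. Crossing between leaflets may be slower, but the leaflets are equivalent, so depth and bonding do not depend on frequent crossings. Any persistent trapping should appear as disagreement between the water and membrane starts.

Could the model tilt the balance among acceptors? Fixed charges approximate a changing dielectric environment, and transfer free energies do not directly validate carbonyl versus phosphate preference. That is an ordinary limit on precision, however, and the likeliest large error, incorrect hydrophobicity, is already being checked. The water model, force switching and pressure coupling suit CHARMM36, and the solute-free controls test lipid packing. At 303 K we are also about thirty degrees above the POPC transition, with ample water for full hydration.

None of these risks looks large enough to justify altering the design. I am fairly confident that we will obtain converged depths and hydrogen bond fractions within the usual accuracy of the force field, so the study should go ahead as written.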